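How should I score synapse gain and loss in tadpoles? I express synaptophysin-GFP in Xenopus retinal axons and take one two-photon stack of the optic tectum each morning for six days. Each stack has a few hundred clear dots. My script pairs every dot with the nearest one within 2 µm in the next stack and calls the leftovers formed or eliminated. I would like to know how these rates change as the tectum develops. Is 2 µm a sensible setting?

No radius is likely to give you trustworthy rates. Developing presynaptic puncta can move, split and merge within minutes, and your script scores each relocation as an elimination plus a formation. A wider radius picks up neighbors, and a size filter falls short because large puncta move too. If travel slows with age, you could even see a false decline in turnover.

Use the morning stacks for net change:

1. Find the same volume using landmarks such as vessel shadows. Count puncta in 3D with fixed settings, starting with diameters of 0.5–5 µm.
2. Drop sessions with an obscured view or shifted mean punctum intensity, since either changes what you detect.
3. Calculate D = count/volume and percentage change = 100 × (D₂ − D₁)/D₁. Equal gains and losses will cancel.
4. Plot every field before pooling, and account for fields from the same tadpole.

Follow individual puncta only in movies:

1. At each age, take a stack every 30 seconds for up to 30 minutes.
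2. Track in 3D, initially calling steps above 0.1 µm/s movement. Check that this exceeds the jitter of stationary dots.
3. Separate small from large puncta with a Gaussian mixture fitted to diameters, and give each group's moving fraction within a fixed window.
4. For the movers, report speed, path length/movie duration and net displacement/movie duration.
5. Give splits and merges separately, each as 100 × events/(puncta × minutes).

This advice rests on limited evidence from mouse cortex, and the size of the daily overcount is unmeasured. Your movies will show whether it carries over to tadpoles. Only return to your script if movement beyond its radius proves negligible.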